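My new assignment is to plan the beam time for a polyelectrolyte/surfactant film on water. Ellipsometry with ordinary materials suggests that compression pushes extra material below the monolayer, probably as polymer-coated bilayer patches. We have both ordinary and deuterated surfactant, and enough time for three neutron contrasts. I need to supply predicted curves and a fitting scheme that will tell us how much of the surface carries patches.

I could predict every curve from one structure, but that assumes deuteration leaves the patches alone. Their coverage may change with isotopic composition, and two matching contrasts would not guarantee the third.

So I will simulate each contrast from no patches to more than we expect. For deuterated surfactant on D2O, my starting case omits the bilayer and its coating while keeping the monolayer's bound polymer. The coating matters because it provides most of the patch signal in that contrast.

In the fit, chains, headgroups and bound polymer will be common to all curves, with chains and headgroups equimolar. Extended layer thicknesses will be common too. I will let the bilayer and coating volume fractions vary between contrasts, right down to zero, and accept that version only if it is clearly better than tying them.

I cannot predict the size or direction of a shift in our system, since the evidence covers few mixtures. I should book repeat films and ellipsometry for every composition, and remember that a fitted zero means only that no extended structures were resolved.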